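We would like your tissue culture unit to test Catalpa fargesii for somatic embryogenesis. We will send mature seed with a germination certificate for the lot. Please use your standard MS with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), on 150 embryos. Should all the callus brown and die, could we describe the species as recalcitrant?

Dead seed would be most people's first concern, but your germination certificate will cover that. Our hesitation is that one house protocol would be speaking for a whole species. A negative result under a single condition cannot separate an incapable organism from an unsuitable method.

Mature embryos of its close relative C. bungei give exactly that dying callus on our standard medium, yet can become embryogenic by another route. The difference is unexplained, and we only suspect that your species shares it, but you could be calling a workable tree recalcitrant.

We suggest adding MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, which gives green callus on more than half of C. bungei explants. We would retain green, compact tissue, pass it through cytokinin-rich DKW medium and return it to cytokinin-rich MS, as works in that species. If yours responds likewise, embryogenic tissue should appear after that final transfer.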